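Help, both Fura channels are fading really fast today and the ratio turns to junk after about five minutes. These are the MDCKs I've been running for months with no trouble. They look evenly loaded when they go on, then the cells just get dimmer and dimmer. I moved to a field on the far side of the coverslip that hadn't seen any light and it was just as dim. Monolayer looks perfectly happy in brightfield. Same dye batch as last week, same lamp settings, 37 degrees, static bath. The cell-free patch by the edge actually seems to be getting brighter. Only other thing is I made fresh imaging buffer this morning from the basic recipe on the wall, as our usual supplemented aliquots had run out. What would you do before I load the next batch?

Check whether your usual aliquots contain probenecid, because my bet is that today's buffer is missing it. MDCKs export Fura-2 through organic anion transporters, especially at 37 degrees. The equally dim unexposed field rules out bleaching, and the brightening background fits dye collecting in the bath.

Remake the buffer with your usual concentration, or 2.5 mM if you can't find it. For a 250 mM stock, dissolve 71 mg of probenecid in 0.5 mL of 1 M NaOH and make up to 1 mL with buffer. Dilute it 1:100, recheck that the pH is 7.4, and use it for loading, washing and imaging. Restore anything else the aliquots had, particularly glucose.

Before committing the batch, load two coverslips and compare them with and without probenecid, taking one image pair a minute for ten minutes. If the treated one holds its signal, you're set. If both fade, check the buffer's osmolality and calcium, and remake it from scratch.

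If you have no probenecid, 100 to 250 µM sulfinpyrazone is an alternative. Failing that, work at room temperature and change the bath just before recording, although the kinetics won't match your earlier data. Leave out this morning's runs, since the leaked dye sees millimolar calcium and distorts the ratio.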